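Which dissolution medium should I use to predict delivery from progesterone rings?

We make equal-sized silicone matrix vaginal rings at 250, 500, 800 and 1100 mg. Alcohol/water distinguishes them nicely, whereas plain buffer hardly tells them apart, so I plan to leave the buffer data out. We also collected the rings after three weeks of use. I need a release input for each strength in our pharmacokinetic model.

Keep both, because the buffer may be telling you that these rings deliver nearly the same dose. Vaginal fluid amounts to well under a milliliter, and progesterone can apparently saturate it even as it is being absorbed. Past a certain loading, release in the body then stops increasing, while alcohol/water goes on distinguishing strengths.

Support for this is limited, and your buffer result could just reflect a saturated flask. Extract the collected rings to find out. Look for mostly full rings that lost similar milligram amounts across strengths, far less than in alcohol/water.

Use the alcohol/water data for curve shape by fitting P(t) = P0 + A(1 − exp(−αt)) + B(1 − exp(−βt)), with P0 the burst, A the fast pool and B the rest of the load. Then change only the rates, dividing each by (1 + γ), until P at 21 days equals the mean mass lost in use.

Above all, estimate γ separately for every strength. Pooling it would build a false dose response into your model. The derivative of each slowed curve is your input.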